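When you image labelled RNA on a CLIP membrane, it is natural to assume that nitrocellulose holds protein and lets free RNA pass, making all the signal crosslinked RNA. Yet in eCLIP from human HepG2 or K562 cells, immunoprecipitates that never received UV give detectable signal on some nitrocellulose after pCp-biotin labelling, SDS-PAGE and transfer. On an affected membrane, expect roughly a tenth of the crosslinked signal for a typical protein, and occasionally a fifth or more.

The membrane product helps determine how much appears. A product chosen for carrying little contaminating RNA of its own can give more no-UV signal than the one it replaces. A general trade-off isn't established, but switching for a fainter no-UV lane may bring more of the membrane's own RNA into your libraries, particularly the inputs.

The membrane may be holding RNA that has no covalent link to protein, but this isn't proven, and the label could instead be travelling with protein. Which membrane property makes the difference is unknown.

This visible background generally has little effect on eCLIP profiles normalized to size-matched input. Peak fold-enrichments agree well between higher- and lower-background membranes, as do enrichments for repetitive and other RNA elements. Significant peaks usually replicate too, although for an occasional protein, such as FXR2, they replicate less well while fold-enrichments still correlate. Don't assume that the same background levels or agreement hold for other products, lots or transfer conditions, or for protocols without input normalization.

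When you set up a protein or change membranes, immunoprecipitate from equal amounts of crosslinked and non-crosslinked cells and compare the lanes on your intended membrane, in the region you excise. Ligating pCp-biotin in place of the RNA adapter and detecting by chemiluminescence works for this, with 500 pmol for 20 million cells or half reactions for 4 million. If the no-UV signal exceeds about a fifth of the crosslinked signal, which is a rough guide rather than a validated cutoff, also make libraries on a lower-background product and see whether enrichments and significant peaks agree about as well as replicates on one membrane do.

A visible no-UV lane alone is no reason to reject a membrane or an input-normalized eCLIP dataset. Keep both when that lane is faint beside a clear crosslinked signal, or when the profiles agree across membranes.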